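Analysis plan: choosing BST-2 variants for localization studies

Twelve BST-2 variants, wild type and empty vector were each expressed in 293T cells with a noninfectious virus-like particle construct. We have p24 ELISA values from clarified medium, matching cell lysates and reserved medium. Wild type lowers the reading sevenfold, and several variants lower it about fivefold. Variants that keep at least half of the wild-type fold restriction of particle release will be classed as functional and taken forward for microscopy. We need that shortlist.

Variants will be classified using pelleted antigen. The ELISA also counts capsid outside particles, which can supply most of the signal when tethering is strong. This background squeezes strong and moderate restrictors together. Wild type might really restrict thirtyfold, and a variant that looks nearly as active could fall well below the cutoff.

1. We will keep an input aliquot of every sample and centrifuge equal volumes at 23,000 g for three hours.
2. We will verify that pellet and supernatant amounts sum to the input, since a lost pellet would make a weak variant look functional.
3. Restriction will be calculated as empty-vector pellet p24 divided by test pellet p24, each normalized to cellular Gag. The cutoff will be half the wild-type value.
4. Borderline calls will be confirmed by immunoblotting serially diluted pellets, with attention to Gag processing.

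Because laboratories do not all see this bias, we will compare the pelletable fraction, pellet divided by input, across constructs. Existing ratios will stand if those fractions are similar. Until then, they are probable lower bounds and will not determine the shortlist.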